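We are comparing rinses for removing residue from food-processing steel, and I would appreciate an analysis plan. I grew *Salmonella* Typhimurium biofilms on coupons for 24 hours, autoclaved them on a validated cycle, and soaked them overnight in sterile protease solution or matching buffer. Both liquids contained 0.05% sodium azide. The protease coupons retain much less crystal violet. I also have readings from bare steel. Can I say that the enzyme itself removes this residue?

Yes, and the ordinary comparison with buffer is all you need. Attribution gets difficult when a film contains living bacteria that might release themselves in response to treatment. Preservative azide cannot be trusted to stop that, and suppression may take several percent, established by titration and checked by washout. Your coupons were autoclaved before the soak, so there is no metabolism to suppress. Leave the azide at 0.05%, where it simply serves as a preservative.

Subtract the reading for stained bare steel from each measurement. Then calculate percent residue remaining as 100 × protease absorbance / buffer absorbance. Use coupons from independently grown batches, keep soaking and rinsing identical between treatments, and report the mean and spread across batches. As usual, rinse away azide before using an acidic solvent to recover the dye.

Describe the outcome as enzymatic removal of autoclaved biofilm residue. Heating changes proteins and can alter their attachment to steel, so the amount removed applies to the material you tested and may differ for unheated deposits.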